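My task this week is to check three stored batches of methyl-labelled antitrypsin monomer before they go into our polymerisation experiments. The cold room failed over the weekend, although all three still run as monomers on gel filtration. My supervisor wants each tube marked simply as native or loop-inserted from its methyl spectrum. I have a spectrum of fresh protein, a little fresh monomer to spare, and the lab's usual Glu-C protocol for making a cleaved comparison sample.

I first need to decide whether the position of the cut matters. It does when small shifts between polymer and cleaved monomer are being interpreted residue by residue. Glu-C cleaves at P5–P4, and the four residues absent from the inserted strand alter some methyl positions by up to 0.3 ppm or so. For that work I would use chymotrypsin to cut at P1–P1′ and put up with losing protein as complex.

Here I only have to sort tubes into two classes. Loop insertion changes peaks throughout the molecule, so a local effect at the base of sheet A cannot reverse the answer. Glu-C is sufficient, and because it is not trapped, it makes good use of my limited monomer.

1. I will digest the fresh protein with Glu-C according to our normal protocol.
2. I will run SDS-PAGE beside undigested protein to confirm complete conversion, since leftover native material would confuse the comparison. The stored batches can go on the same gel to reveal any clipping.
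3. I will purify the cleaved product by anion exchange and put it, with an aliquot of each batch, into the buffer used for the fresh spectrum.
4. I will collect all the spectra at the temperature used for that spectrum, avoiding heat that could polymerise native protein.
5. I will choose several well-resolved peaks from different parts of the structure that clearly separate the two states, and see which pattern each batch follows.
6. I will mark a batch as native if it reproduces the fresh pattern, and as inserted if it broadly follows the cleaved one. Both sets of peaks together will mean a mixture, which I will also withhold from use.

Small departures from the cleaved spectrum need no structural explanation for this decision, so I can start the usual digest today.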